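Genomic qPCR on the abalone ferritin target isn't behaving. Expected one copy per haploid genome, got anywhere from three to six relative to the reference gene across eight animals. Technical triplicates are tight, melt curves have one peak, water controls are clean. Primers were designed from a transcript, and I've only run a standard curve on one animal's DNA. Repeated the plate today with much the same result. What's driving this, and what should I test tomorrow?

My best bet is that your primers amplify several ferritin paralogs, possibly with real copy number variation. Similar copies can share one melt peak. Next come primer-site polymorphisms in the reference gene, plausible in highly heterozygous abalone, and unequal efficiencies from inhibitors such as polysaccharides.

Tomorrow, take your highest and lowest animals and try these checks:

- Run five-point, fourfold dilutions with both assays, aiming for matched efficiencies of 90 to 110%. If ratios drift, repurify the DNA and correct for efficiency.
- Add a second single-copy reference. If ferritin drops to one, replace the original.
- BLAST the primers against an abalone genome and Sanger sequence the products. Multiple loci call for redesigning in a unique intron.

If the spread survives, confirm it by digital PCR on restriction-digested DNA, which separates tandem copies.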